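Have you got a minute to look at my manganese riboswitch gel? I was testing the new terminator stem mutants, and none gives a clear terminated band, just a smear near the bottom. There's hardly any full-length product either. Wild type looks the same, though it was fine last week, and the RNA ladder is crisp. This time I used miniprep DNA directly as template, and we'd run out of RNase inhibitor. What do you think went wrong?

My best bet is RNase A carried over from the miniprep resuspension buffer, with no inhibitor there to hold it back. Wild type failing too points away from your mutations, and the crisp ladder largely clears the gel and running buffer.

Treat the templates with proteinase K (about 100 to 200 µg/mL with 0.5% SDS, 30 minutes at 50 °C), then phenol/chloroform extract, ethanol precipitate and wash with 70% ethanol. Alternatively, PCR from about 1 ng of plasmid and column purify, which also gives you a defined runoff end. Uncut plasmid won't give a runoff band, so linearise it before cleanup if you rely on one. Replace the inhibitor, but clean the DNA regardless.

To confirm, run wild type with last week's template, the miniprep, the cleaned miniprep, and a mix of old template and untreated miniprep. If the miniprep spoils the mix and cleanup rescues it, you have your answer. If you have any intact RNA to spare, it's even quicker to incubate it with and without miniprep for 20 minutes at 37 °C.

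Should last week's template smear too, suspect a shared reagent and replace the water, buffer and NTPs. Manganese can also cleave RNA when heated, so make sure the EDTA in your stop solution exceeds the total magnesium plus manganese.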